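Earthworm reproduction tests need suitably moist soil. Watering to a percentage of holding capacity works for artificial soil, but the same percentage can leave natural soil too dry, because its fine pores grip the water.

Cholesterol assays likewise inherit expectations. One cellular transporter supplies much of the export into human serum, but far less into mouse serum, possibly because its preferred acceptor is scarcer. Both rules preserve properties of their original material.

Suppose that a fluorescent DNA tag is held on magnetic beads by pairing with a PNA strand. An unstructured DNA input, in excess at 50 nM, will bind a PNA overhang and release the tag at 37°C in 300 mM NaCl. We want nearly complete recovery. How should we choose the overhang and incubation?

The available design rule comes from another material, and so will predict that material's behaviour. All-DNA kinetics, like artificial soil or human serum, supplies the expectation: six bases and about a minute. Following it would probably leave most of the tag on the beads.

In solution under these conditions, displacement from PNA keeps accelerating through ten overhang bases and only approaches 10⁵ M⁻¹s⁻¹, a tenth of the all-DNA rate. Use ten bases and provisionally allow half an hour. Beads may change the rate further, so sample the supernatant over at least an hour, compare it with a heat-released aliquot, and set the incubation from that curve.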